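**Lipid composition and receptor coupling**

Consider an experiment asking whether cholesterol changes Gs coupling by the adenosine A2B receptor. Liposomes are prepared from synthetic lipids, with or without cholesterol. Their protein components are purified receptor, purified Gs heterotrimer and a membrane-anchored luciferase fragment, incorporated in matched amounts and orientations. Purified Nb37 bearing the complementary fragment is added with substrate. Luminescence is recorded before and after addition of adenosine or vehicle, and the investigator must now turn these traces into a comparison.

Use the ordinary baseline and vehicle corrections, and interpret the result as Gs coupling. Divide each reading, L, by that well's average before stimulation, L₀. For each lipid mixture, compute ΔLum = mean(L/L₀, adenosine) − mean(L/L₀, vehicle). Examine the time courses, integrate over a common interval, and compare the areas across independent liposome preparations. Each mixture needs its own vehicle wells, because lipid composition may affect background light and drift.

Assigning Nb37 recruitment to Gs takes more care when the receptor can also reach Gq/11. In intact cells, A2B activates both families, and part of the Nb37 response depends on Gq/11. There, the Gs component is the response remaining after a 30-minute pretreatment with the inhibitor YM-254890 at 1 µM, maintained during recording.

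In these liposomes, Gs is the only G protein present. The receptor has no Gq/11 to activate, so an inhibitor condition would add no information. A reproducible difference between the corrected curves can be reported as an effect of cholesterol on Gs coupling in this reconstituted membrane.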